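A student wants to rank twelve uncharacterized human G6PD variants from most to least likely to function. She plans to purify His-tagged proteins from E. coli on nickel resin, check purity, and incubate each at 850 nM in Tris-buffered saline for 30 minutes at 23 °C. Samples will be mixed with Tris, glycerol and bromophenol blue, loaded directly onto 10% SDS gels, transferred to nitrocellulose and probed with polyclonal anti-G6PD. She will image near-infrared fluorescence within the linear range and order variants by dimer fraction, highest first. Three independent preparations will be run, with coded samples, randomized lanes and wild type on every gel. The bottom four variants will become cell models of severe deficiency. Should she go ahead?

G6PD must form at least a dimer to work, so assembly is a reasonable thing to examine. The detection side also looks sound. A polyclonal antibody is unlikely to lose much binding through a single substitution, imaging is within the linear range, and nickel purification with a purity check should leave little bacterial G6PD.

The harder question is whether a dimer in the tube remains a dimer in the gel. G6PD subunits associate noncovalently, and nothing in this protocol crosslinks them. Leaving SDS, reductant and heat out of the sample preparation does not make the separation native, because the protein meets SDS once electrophoresis begins. Some unusually stable complexes survive that, but there is no good reason to assume this one will. Most of the protein, including wild type, will probably run as monomer. Any upper band could reflect incomplete unfolding or stray disulfides, which might even be commoner in misfolded variants. Wild type on every gel could reveal the failure, but would not rescue the ranking.

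Crosslinking or a native separation would measure assembly better, yet a second problem would remain. A variant with a damaged substrate or cofactor site can dimerize normally and be inactive, while another may assemble at 850 nM and 23 °C but unfold at body temperature. Such instability is a major cause of deficiency, since red cells cannot replace the enzyme.

I would not go ahead with this readout, as I am fairly sure it risks selecting the wrong four variants. I would make two changes using the same preparations. First, replace the blot with initial rates of NADPH formation at 340 nm per amount of enzyme, at both saturating and low substrate concentrations. Second, repeat that assay after incubation at 37 °C to expose unstable variants. The four with the least remaining activity relative to wild type would be her best candidates for the cell models.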